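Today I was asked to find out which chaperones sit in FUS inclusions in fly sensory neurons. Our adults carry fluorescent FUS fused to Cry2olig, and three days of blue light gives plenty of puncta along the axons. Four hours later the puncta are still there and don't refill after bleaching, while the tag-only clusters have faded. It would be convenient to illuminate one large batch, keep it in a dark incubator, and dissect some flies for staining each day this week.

What will be left to stain by Friday? I only have evidence for four hours. Outlasting the control gives no end date, and a brief bleaching movie misses slow departure of protein. TDP-43::Cry2olig inclusions in C. elegans neurons can fail to refill six hours into darkness and still disappear at about half a day, with fluorescence later mostly nuclear. Findings vary between labs, and FUS in flies could last longer, so I must check.

Before any staining, I'll set aside separate vials for lights-off and hours 1, 6, 12, 16 and 24, adding later points if puncta survive. Each vial gets imaged once, since blue excitation could induce new clusters. I'll include tag-only flies and count puncta along the same length of axon throughout.

At each time, I'll subtract the mean count in age-matched unlit flies from the mean in lit flies, then divide by that difference at lights-off. Dissections must fall while this fraction is close to one.

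For now, I'll stagger the batches so that each finishes illumination on its dissection day, and fix promptly, within six hours.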